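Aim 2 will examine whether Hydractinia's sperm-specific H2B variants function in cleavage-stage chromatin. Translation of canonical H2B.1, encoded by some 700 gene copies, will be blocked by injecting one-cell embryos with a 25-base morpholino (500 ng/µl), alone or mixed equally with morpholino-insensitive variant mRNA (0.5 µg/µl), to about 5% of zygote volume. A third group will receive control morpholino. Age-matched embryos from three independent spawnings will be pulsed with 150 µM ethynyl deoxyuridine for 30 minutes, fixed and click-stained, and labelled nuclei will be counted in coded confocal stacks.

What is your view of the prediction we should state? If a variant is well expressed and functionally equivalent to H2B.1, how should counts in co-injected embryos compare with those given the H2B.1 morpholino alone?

Let's check the amounts, all roughly. A 200 µm zygote holds 4 nL, so we inject 0.2 nL, giving 3 µM morpholino, or seven billion molecules. Even 700 genes are unlikely to outrun that quickly, although maternal H2B protein will delay any effect. Our 50 pg of variant mRNA is about a hundred million transcripts. At one protein per transcript per minute, that supplies several hundred nuclei an hour, each needing ten million H2B molecules. Substantial rescue is feasible.

Could off-target toxicity hide it? It would have to arrest embryos independently of histone loss, which is possible but not the likeliest outcome at a few micromolar. The control morpholino covers only general toxicity, so resistant H2B.1 mRNA would make a failed variant rescue interpretable.

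We should also notice that equal mixing halves the morpholino, which could itself raise counts if knockdown isn't saturated. Diluting the morpholino-only injection equally, ideally with neutral mRNA, removes that ambiguity.

We should predict more labelled nuclei in co-injected embryos than with the same dose of morpholino alone, approaching control counts if replacement is complete. We should score once the knockdown embryos have fallen behind controls, since all groups will look alike while maternal histone lasts.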